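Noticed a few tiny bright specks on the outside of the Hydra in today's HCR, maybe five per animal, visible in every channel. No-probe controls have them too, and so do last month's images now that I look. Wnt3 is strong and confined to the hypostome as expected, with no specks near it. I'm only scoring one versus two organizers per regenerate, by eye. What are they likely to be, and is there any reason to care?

They are most likely bits of autofluorescent debris stuck to the animal's sticky outer coat, such as dust, food remnants or microbes from the dish, and there is no reason to care for this experiment. Their presence in the no-probe controls shows they aren't probe signal, and appearing in every channel is typical of debris. Small hairpin aggregates can also stick to the surface, but they would normally show only in the channels of the dyes you added.

A few isolated surface dots won't be mistaken for a patch of Wnt3-expressing cells, so go ahead and score these animals. Last month's images are fine to use too. Count an organizer when you see a coherent cluster of cells in the epithelium that is specific to the Wnt3 channel. If a small second spot ever makes you hesitate, switch channels and focus through it, since debris will light up in the others and sit outside the tissue.

If you'd like cleaner pictures for a figure, these steps take little effort:

- Starve the animals for a day or two and rinse them a few times in filtered Hydra medium before fixing.
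- Pass the PBS and SSCT through a 0.2 µm filter, and keep dishes covered.
- Set the display range on the hypostome, because automatic contrast can lock onto a bright speck and make real signal look faint.

I'd only revisit them if they became numerous enough to obscure the head, or if you moved to automated counting or intensity measurements, where you would mask them out using an empty channel.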